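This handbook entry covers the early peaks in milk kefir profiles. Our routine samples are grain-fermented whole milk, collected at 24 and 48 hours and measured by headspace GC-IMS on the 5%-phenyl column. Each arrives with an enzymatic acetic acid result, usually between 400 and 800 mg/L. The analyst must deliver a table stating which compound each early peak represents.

A quick standard match could report acetic acid where the peaks belong to ethyl acetate and diacetyl. Laboratories differ on whether these overlap, so verify it here.

1. Measure all three compounds and ethanol separately. The ester may mimic two acid peaks and diacetyl another, while ethanol tails across the region.
2. Measure a low-yeast cultured milk with equal or higher assayed acetic acid, or spike kefir at unchanged pH. This step matters most, because even 700 mg/L can go unseen.
3. If the peaks fail to appear or grow, tentatively reassign only those matching the aroma standards. Note the overlap and report the acid enzymatically, since IMS has not demonstrated it.
4. Confirm by GC-MS where available. Include m/z 43 and 45, because they are the acid's strongest ions.
5. If diacetyl overlaps the acid, use a polar column or, where hardware permits, test 50 ppm acid with 0.1 ppm diacetyl at drift temperatures from 60 to 140 °C. Choose the lowest that separates them, possibly near 120 °C, because heat adds noise. Watch for a mixed dimer.
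6. Repeat the standards and an ethanol-rich kefir under the final conditions. Check ethyl acetate individually, because resolving diacetyl does not guarantee resolving the ester.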